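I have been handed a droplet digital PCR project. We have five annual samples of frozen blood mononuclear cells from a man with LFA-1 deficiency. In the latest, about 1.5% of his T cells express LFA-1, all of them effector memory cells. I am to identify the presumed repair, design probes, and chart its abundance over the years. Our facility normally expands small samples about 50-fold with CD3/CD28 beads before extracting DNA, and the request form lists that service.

The droplets will count whatever alleles reach the tube, so I have to ask which cells will supply the DNA. His positives are rare memory cells, and in LFA-1 deficiency such revertants can fail to divide with beads or phytohemagglutinin. His deficient cells should grow well. I would be charting what the culture left behind.

I can estimate the damage with fR / (fR + (1 − f)D), where f is the initial fraction of T cells and R and D are the net fold expansions of revertant and deficient cells. With f = 0.015, R = 1 and D = 50, I get about 0.03% of cells. If one allele per cell is repaired, that is only one or two copies in 10,000, before allowing for cell death. I am taking expansion off the request.

I will start by staining a little of each vial at thaw for LFA-1, naive and memory markers, CD4, CD8 and γδ, since I cannot assume the lineage.

From the latest sample, I will sort positives and negatives straight into DNA extraction and sequence both. The probes must wait for that result, because a compensatory change restoring the reading frame could escape a probe for the normal sequence.

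I will then run the time course on uncultured T cell DNA, with negative controls to define background. Spare cells will stay unstimulated for small functional assays. Sorting first and growing afterward is no dependable rescue, since purity does not confer the ability to divide.

The evidence for this behavior is limited to a few patients. If anyone wants a revertant line, I will first do a small dye-dilution test, gating positives and negatives in matched memory subsets beside a healthy donor, and get R and D from counts.

Any line we do grow gets restained with enough events to resolve rare positives. A negative one is useful deficient material, and correcting its mutation could supply positive cells in bulk. It cannot tell me that he lacked revertants that year.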